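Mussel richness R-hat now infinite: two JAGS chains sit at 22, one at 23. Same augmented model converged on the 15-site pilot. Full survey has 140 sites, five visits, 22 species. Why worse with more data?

Most likely you now miss almost no species, which is when JAGS can have most trouble moving between the few plausible totals. R-hat compares variation between chains with variation within them, so constant chains at different values mean dividing by zero. The pilot left room for unseen species, so its chains kept moving. After 700 visits, the answer is probably 22 or very close.

What sticks is w, which says whether a species belongs to the community. Expect this with a Beta(0.001, 1) inclusion prior, though other priors may behave differently. A plausible but unconfirmed reason is the usual coding, z ~ dbern(w * psi). An unseen species can only switch off when its z is zero at every site simultaneously. That is easy with 15 sites and can be very rare with 140. Switching on is also rare, so longer runs may help little, and your two to one split says nothing about the odds of a 23rd species.

To check, monitor w and the number of occupied sites for the augmented species. I'd expect one in the odd chain to be permanently on, occupying sites with very low detection. Also look at the community means and standard deviations, which usually converge despite this sticking. If those disagree substantially, you have a wider problem, often from very vague priors. Try normal priors with SD 1.5 on the logit means and half-normal priors with a scale of 1 to 2 on the standard deviations.

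The quickest thing to try for the sticking is to move w into the observation model, using z ~ dbern(psi) and y ~ dbern(w * z * p), with w * z for derived occupancy. The model is equivalent, but w can now change without every z being zero. Start chains at different totals and check that they spend similar proportions of time at each. If they still stick, sum z out of the likelihood, using dOcc from nimbleEcology or a marginalised model in Stan.

Then report 22 observed species and, if the chains mix, the probability that there are more. Otherwise report the sticking alongside the estimate. If every chain drops to 22 from different starts and stays there, an undefined R-hat is little cause for concern, but chains that start at 22 and never leave can look precise just because they are stuck.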